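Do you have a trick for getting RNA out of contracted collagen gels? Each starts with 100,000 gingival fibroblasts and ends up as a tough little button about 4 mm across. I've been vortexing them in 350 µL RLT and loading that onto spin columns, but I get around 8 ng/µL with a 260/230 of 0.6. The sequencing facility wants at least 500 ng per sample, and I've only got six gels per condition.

My best bet is that the buttons aren't lysing, because vortexing barely touches contracted collagen. I'd disrupt them mechanically and extract in TRIzol, which also removes the protein that clogs columns. Your 260/230 probably reflects guanidine carryover, exaggerated by the low RNA concentration.

- Rinse each gel briefly in PBS, blot it and snap freeze it. Crush it with a pestle chilled in liquid nitrogen, then add 1 mL TRIzol before it thaws. Alternatively, mince it in TRIzol and use a bead mill with a 5 mm steel bead, for two 2 minute rounds at 25 to 30 Hz.
- Leave it for 5 minutes, then spin out debris at 12,000 g for 10 minutes at 4°C.
- Shake the supernatant with 200 µL chloroform and spin for 15 minutes. Mix the aqueous phase with an equal volume of 70% ethanol and load it onto a column, ideally a micro format.
- Treat with DNase on the column, add an extra RPE wash and spin dry in a fresh tube.
- Elute in 15 to 20 µL for a micro column, or 30 µL for a mini, and pass the eluate through again.

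Try this on a spare gel alongside a pellet of 100,000 cells, which should give very roughly 1 µg. If both yield poorly, check the columns and the ethanol in your wash buffer. If only the gel does despite thorough grinding, it probably holds less RNA, since fibroblasts become quiescent and some die in contracted gels. In that case, pool pairs, leaving three samples per condition. I'd avoid collagenase, as digestion at 37°C can change expression.

Measure with a Qubit and check integrity, because NanoDrop is unreliable at 8 ng/µL. Also ask the facility about a low input prep before pooling. Many kits accept 10 to 100 ng, so your existing extracts may be enough after a cleanup.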